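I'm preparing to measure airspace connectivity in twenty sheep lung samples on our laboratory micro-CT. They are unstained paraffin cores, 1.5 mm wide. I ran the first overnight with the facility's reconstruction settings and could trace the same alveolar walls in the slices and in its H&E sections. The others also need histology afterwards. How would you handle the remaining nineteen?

You can already trace the same alveolar walls in the scan and the sections, which is the check that matters. Carry on with unstained paraffin.

Trouble arises when a laboratory scanner cannot distinguish fine tissue structure from wax, as can happen with liver even after using narrow cores, long scans, drift correction and phase retrieval. Fixed liver can then be freeze-dried for scanning and embedded afterwards for staining, though it may shrink to two-thirds of its length. Your walls are visible, so you have no reason to accept that distortion or validate drying for lung.

Keep the core width, exposure and voxel size of your first run. Ask the facility which drift correction and phase retrieval settings it used, and hold those constant too. Mount each core firmly and inspect its reconstruction before cutting, while a repeat scan is still possible. Then stain and register the sections using vessels.

Success in wax does not always transfer between laboratories, so repeat your slide comparison on a few later cores and whenever you change scanners.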